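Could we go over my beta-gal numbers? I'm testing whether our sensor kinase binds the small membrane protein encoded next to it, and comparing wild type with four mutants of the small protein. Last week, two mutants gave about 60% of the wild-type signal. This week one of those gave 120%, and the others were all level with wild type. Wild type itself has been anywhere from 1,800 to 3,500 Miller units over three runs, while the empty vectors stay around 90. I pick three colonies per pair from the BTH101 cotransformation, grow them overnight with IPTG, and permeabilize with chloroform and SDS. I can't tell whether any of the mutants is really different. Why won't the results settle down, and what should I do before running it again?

My best bet is that all four mutants interact about as well as wild type. Twofold swings are common in BACTH, and three colonies can't reliably resolve a 40% drop. The fusions are expressed from cAMP-dependent promoters, so positive feedback amplifies small differences in plasmid copy number and growth. Overnight cultures add variation in growth phase and can favor cells that express less of a burdensome membrane protein.

First, assay one culture in triplicate. If the readings differ by more than about 15%, standardize vortexing, dilute the cells so that color takes at least ten minutes to develop, and spin out debris before reading. If they agree, the variation is in your cultures.

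Then cotransform everything freshly, side by side, and pick six to eight colonies per pair at random from plates without X-gal. Dilute overnight starters 1:100 with both antibiotics and 0.5 mM IPTG, grow at 30°C, and harvest at matched OD and induction time. Repeat on three days, comparing log activities with each day's wild type and treating days as your replicates.

If the mutants still overlap wild type, report no detectable difference. BACTH can hide moderate affinity losses, so try less IPTG, combined substitutions or co-IP before dismissing those residues. Check any reproducibly low mutant by western.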